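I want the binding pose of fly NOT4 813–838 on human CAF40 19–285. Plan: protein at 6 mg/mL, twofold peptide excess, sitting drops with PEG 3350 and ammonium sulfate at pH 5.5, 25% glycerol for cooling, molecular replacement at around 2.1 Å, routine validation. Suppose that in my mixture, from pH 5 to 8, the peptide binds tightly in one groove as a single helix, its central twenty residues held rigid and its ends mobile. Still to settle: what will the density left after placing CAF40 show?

The difference map responds to ordered electrons that my CAF40 model leaves unexplained, so I ask what else could fill the groove. Sulfate, glycerol and PEG can, but they give isolated blobs or thin strands. At 2.1 Å they would not mimic five or so helical turns with side chains matching the sequence. Without peptide I would see only such scraps and water, and model bias cannot readily invent a helix that I never supplied.

Could the lattice displace or reshape the peptide? Packing would have to overcome tight binding in a single rigid pose that persists at pH 5.5. With roughly 0.2 mM protein and 0.4 mM peptide, the groove should be essentially full before crystals grow. A neighbouring molecule might pin a loose end, but is unlikely to rearrange the core, and brief glycerol exposure is unlikely to strip it out.

Given diffracting crystals, I expect continuous positive density for one helix in that groove, covering about the central twenty residues and showing the solution pose. Bulky side chains should establish direction and register. The roughly six terminal residues will be weak or absent, so I would build only as far as the density supports.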